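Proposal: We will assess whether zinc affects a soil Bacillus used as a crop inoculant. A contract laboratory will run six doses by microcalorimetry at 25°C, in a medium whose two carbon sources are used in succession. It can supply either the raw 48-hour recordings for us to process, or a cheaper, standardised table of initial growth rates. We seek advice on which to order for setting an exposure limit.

Review: The table would give one value per culture, although each culture does several things. Summaries of that sort tend to make a sharp, confined change look slight. When adults search for rewards after a demonstration is hidden, for example, a minority copy even the failed choices, for unknown reasons, and the average suggests only general forgetfulness.

Your counterpart to that minority could be growth on the second carbon source, which the table would omit entirely. Even the first phase's rate merges maximal rate with nutrient saturation, so opposing shifts could cancel. Your exposure limit could end up too lenient. Such masking occurs with a metal in a lactic acid bacterium, but the evidence is thin, and for zinc in Bacillus it remains a suspicion.

Order the recordings, since an unaltered initial rate cannot clear a dose. Plot heat flow against cumulative heat and separate the phases at their transitions. Provided that heat tracks biomass within each, fit its maximal rate and half-saturation constant, and compare both with the zinc-free control. Masking should appear as a shift in rate or apparent affinity at doses where early growth holds steady. State which phase and parameter determine your limit.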